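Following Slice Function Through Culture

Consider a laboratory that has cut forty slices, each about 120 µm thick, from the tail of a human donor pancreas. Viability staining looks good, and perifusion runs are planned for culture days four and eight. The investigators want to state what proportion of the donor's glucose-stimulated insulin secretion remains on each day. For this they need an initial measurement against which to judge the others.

The initial measurement should follow about 24 hours of recovery in well-oxygenated culture. Sectioning depresses glucose responsiveness for a time, and ordinary preincubation and flushing seem too brief to reverse this. A reference taken on the day of cutting is consequently too low, and older cultures may even appear to have gained function.

1. Distribute the slices among 35 mm dishes with a gas-permeable perfluorocarbon base coated in collagen and fibronectin, using no more than three per dish. Oxygen supply matters, because tissue submerged in transwells can become hypoxic within a day.
2. Add 1 mL of medium. A suitable choice is BrainPhys at 5.5 mM final glucose, supplemented with 2% insulin-free B27, GlutaMAX, glutamate, HEPES, antimicrobials, soybean trypsin inhibitor (100 µg/mL), aprotinin (10 µg/mL) and chymostatin (10 µg/mL).
3. Hold the dishes for about 24 hours at 30 °C in a humidified incubator with atmospheric oxygen. Renew the medium at intervals of 8–12 hours.
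4. Transfer the slices to Krebs buffer containing 3 mM glucose and agitate them at 37 °C for 60–90 minutes.
5. Place three or four in each chamber and pass the same warm buffer over them at 100 µL/min for 90 minutes.
6. At roughly 27 hours after sectioning, begin one-minute collections. Apply 3 mM glucose, 16.7 mM glucose, 3 mM glucose and finally 30 mM KCl.

The stimulation index is the insulin in a fraction divided by mean basal insulin. Divide the area under each later index curve by that of the same donor's rested reference. Look for steady basal output and distinct glucose and KCl responses, although two phases need not appear. Examine absolute secretion as well, since leakage depresses the index.

This practice rests on little evidence, and rested slices are not known to match secretion in vivo. No factor exists for correcting unrested values. A laboratory can gauge the effect by assigning adjacent slices to immediate and next-day runs.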